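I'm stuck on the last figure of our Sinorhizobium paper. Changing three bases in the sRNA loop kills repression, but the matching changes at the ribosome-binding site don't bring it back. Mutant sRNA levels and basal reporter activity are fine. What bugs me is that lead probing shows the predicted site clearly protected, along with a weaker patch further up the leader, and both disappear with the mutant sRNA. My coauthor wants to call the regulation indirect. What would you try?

My bet is that the same loop pairs directly with both sites, and that repression needs the upstream one, either alone or together with the ribosome-binding site. Your sRNA mutation would then have broken two contacts, and your compensatory mutant repaired only one. I wouldn't call it indirect yet.

Look for complementarity between the loop and the weaker patch, by eye or with IntaRNA restricted to that region, allowing G-U pairs. Scan the rest of the leader and early coding region too, keeping short, weak matches. If the upstream match includes your three bases, make compensatory changes there, alone and combined with the existing ones. Test all four reporters with empty vector, wild-type sRNA and mutant sRNA in the sRNA deletion strain, comparing each with its own empty-vector control.

- Rescue by the upstream changes alone means that site is sufficient, despite its weaker footprint.
- Rescue only in the double mutant means both contacts are needed. That reporter should also escape wild-type sRNA, and you can check the switch by gel shift with both sRNAs.

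While you clone, check whether wild-type sRNA still represses your existing compensatory reporter. If it does, that favors another site without excluding the predicted one, although indirect regulation would look the same. If it doesn't, the predicted site matters, and either both contacts are needed or the restored duplex is simply inadequate.

An inadequate duplex is my second suspect: the changes may have weakened the pairing or refolded either RNA, which normal levels and basal activity don't exclude. Lead-probe the compensatory leader with the mutant sRNA:

- If only the main footprint returns, you have restored that contact, and the missing upstream one is the likely problem.
- If neither returns, check the predicted folds and try a single G-C to C-G swap outside the Shine-Dalgarno core.
- If both return, the upstream patch probably reflects refolding after binding, and the mutant duplex may form too slowly in cells.

If nothing rescues, use toeprinting or a purified translation system, with the mutant sRNA as the control. Specific inhibition there would support direct action. Failing that, report binding in vitro and loop-dependent repression in vivo, and leave the mechanism open.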